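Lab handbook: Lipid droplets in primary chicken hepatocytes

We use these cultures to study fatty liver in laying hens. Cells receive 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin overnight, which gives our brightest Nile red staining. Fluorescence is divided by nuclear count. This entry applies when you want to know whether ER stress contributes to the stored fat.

1. Run 0, 50, 100 and 200 µM palmitate with oleate fixed, because the brightest recipe can completely hide rescue by a chemical chaperone.
2. Include wells without thapsigargin at every level, because fatty acids produce droplets by themselves.
3. Test each condition with and without 500 µM TUDCA pretreatment, so that any decrease can be compared with the lipid thapsigargin added.
4. Judge rescue at the lowest load where thapsigargin clearly adds lipid, because a high-load negative is inconclusive. Find that load yourself, since these doses come from human cells.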